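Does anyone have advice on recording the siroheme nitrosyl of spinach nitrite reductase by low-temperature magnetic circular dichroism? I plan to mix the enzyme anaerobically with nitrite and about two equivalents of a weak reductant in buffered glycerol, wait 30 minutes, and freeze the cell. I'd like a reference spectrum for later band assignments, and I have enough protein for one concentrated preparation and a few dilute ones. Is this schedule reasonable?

A quickly frozen sample could be a mixture, and you might assign bands from other states to the nitrosyl. There is a precedent in cytochrome c nitrite reductase. With scant reductant, an active-site variant of that enzyme is no more than about half nitrosylated at 30 minutes. Supplying an NO donor and allowing another hour multiplies its EPR signal by two to three, roughly filling the sites. I can't promise the same for siroheme, so spend your dilute samples on finding out.

1. Put 10 µM enzyme, 2 mM nitrite and 20 µM reduced indigo tetrasulfonate into each of two capped anaerobic 1 mm cuvettes. Use your glycerol buffer at pH 7.
2. After 30 minutes, add the donor DEANO to one at 300 µM. Add the same volume of its solvent to the other, which separates the donor's effect from that of time.
3. Scan both for another hour and subtract the dye and nitrite contributions. Judge by siroheme nitrosyl bands. The markers for the cytochrome c enzyme, 375–380 nm for five-coordinate and around 423 nm for six-coordinate, needn't apply to your cofactor.
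4. If donor clearly increases the nitrosyl, scale up from 60 µM enzyme, 2 mM nitrite and 120 µM reduced dye. Incubate for 30 minutes, add 1.8 mM DEANO (30 equivalents), and freeze at the plateau, taking 60 more minutes as your starting estimate.
5. If it doesn't, leave it out and vary the wait or the quantity of weak reductant first. Reduced methyl viologen is a poor shortcut because it can support reduction all the way to ammonium.
6. Freeze an EPR aliquot alongside the optical cell. For a rough occupancy, compare its nonsaturated 100 K double integral with 100 and 200 µM Cu-EDTA standards.

Run the two cuvettes first, and commit your concentrated protein to whichever preparation gives more nitrosyl.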